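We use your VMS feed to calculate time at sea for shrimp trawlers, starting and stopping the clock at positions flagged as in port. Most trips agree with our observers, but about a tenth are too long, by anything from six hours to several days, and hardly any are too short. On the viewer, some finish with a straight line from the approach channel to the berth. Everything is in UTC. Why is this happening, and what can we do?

The likeliest cause is missing positions around arrival, which happens even where reporting in port is mandatory. Skippers often switch off the power on tying up, sometimes before the unit has sent an in-port position, so your clock runs until it next reports from the berth, hours or days later. The straight line is the viewer joining the points across that gap. A missed arrival can only add time, which fits your errors being nearly all in one direction.

To check, take a dozen overlong trips and examine the raw positions around the observer's arrival time. A long silence between the channel and the berth confirms it. If positions continue from the berth but are not flagged as in port, the harbour boundary needs extending, so send us those coordinates. If they show the vessel stationary outside the harbour, it was probably waiting for the tide or a berth, and you need to agree with the observers whether that counts. Check departures too, since starting at the last in-port position before a silence also adds time. Either a gap or an unflagged berth can merge two trips, which a landing in mid-voyage will reveal.

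For the gaps, draw an approach zone around each harbour, keeping it clear of fishing grounds and passing traffic. When a vessel is last seen inbound within it, goes silent for more than about twice the normal reporting interval, and reappears in port, end the trip at the last channel position plus the usual run to the berth. You can estimate that run from complete tracks, separately by port and direction, and apply the reverse rule to departures.

If it reappears outbound, the gap may hide a whole port call. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are the distances to port before and after the gap and v is transit speed. If that leaves time for a stop, split the trip, time both ends as above and corroborate with landing receipts. Mark these times as estimated. Thresholds are local, so tune both rules for each port against your observed trips, including those that already agree.

Where the gap begins farther out, use AIS, logbook or harbour records, since the vessel may have kept fishing. Failing those, report the shortest and longest possible durations. Avoid dropping the trips or deleting every gap, as either would understate total time at sea.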